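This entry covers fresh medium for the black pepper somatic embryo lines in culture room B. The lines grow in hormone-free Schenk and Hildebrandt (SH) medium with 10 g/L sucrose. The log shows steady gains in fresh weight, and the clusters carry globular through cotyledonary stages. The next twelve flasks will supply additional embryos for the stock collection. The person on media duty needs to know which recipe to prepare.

1. Check what the flasks must produce. Sucrose causes trouble when pepper embryos are being converted into plantlets, where it gives weak taproots and poor survival in soil, and 3% glucose should replace it. These flasks are for making more embryos, so that concern does not apply.
2. Prepare the usual hormone-free SH with 10 g/L sucrose. It supports the proliferation you want, which 3% glucose would suppress.
3. Subculture and keep the flasks in darkness as normal, because the lines are staying in the multiplication stage.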